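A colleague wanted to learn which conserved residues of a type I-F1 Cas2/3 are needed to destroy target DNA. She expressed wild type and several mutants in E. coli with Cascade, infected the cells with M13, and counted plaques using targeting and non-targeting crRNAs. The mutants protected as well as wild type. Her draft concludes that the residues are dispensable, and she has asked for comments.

The conclusion does not follow, because type I-F1 Cascade can suppress M13 without Cas2/3. Binding could account for the entire signal, making a dead enzyme look normal. Her non-targeting control removes binding along with degradation and cannot separate them. I recommend the following work, using a full-length, fully matched spacer.

1. Find out what protection depends on. Compare the targeting crRNA by itself, with Cas2/3, with Cascade, and with both. If Cascade protects as well as the complete system, the plaques support no statement about the mutants' activity.

2. Change the challenge to a multicopy plasmid containing the protospacer and PAM. Transform every strain with it, and separately with a non-target plasmid. Spread serial dilutions on plates containing inducer and selecting for all plasmids. Divide non-target by target colonies per microgram, and perform at least three independent experiments.

3. Judge each mutant against both wild type and Cascade alone. This comparison is essential, since Cascade produces marked partial interference even here. Confirm that the two controls are separated by clearly more than replicate scatter, then attribute only the excess over Cascade to Cas2/3. A known nuclease-dead variant provides another useful reference.

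4. Verify the result with purified components. Begin with 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for one hour at 37 °C. Active enzyme should nick without ATP, degrade the target with 2 mM ATP and a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, since magnesium may support only the ATPase. For a binding-only control, mismatch the six most PAM-distal positions of a 32-base target, which can preserve affinity while abolishing cleavage.

This advice rests on one system expressed in E. coli, and how binding stops M13 is unknown. She should repeat step 1 whenever the system, target or expression level changes. For now, her draft can claim only fewer plaques.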